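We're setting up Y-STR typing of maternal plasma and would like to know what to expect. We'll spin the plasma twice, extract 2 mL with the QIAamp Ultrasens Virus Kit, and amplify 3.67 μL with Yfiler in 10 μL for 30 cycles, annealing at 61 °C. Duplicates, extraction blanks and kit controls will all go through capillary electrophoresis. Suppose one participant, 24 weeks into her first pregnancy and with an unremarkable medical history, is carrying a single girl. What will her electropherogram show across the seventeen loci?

Let's start with what makes a peak: labelled primers must amplify a matching template. Yfiler targets Y-chromosome sequences, and here both the mother and the fetus are XX. A first pregnancy and unremarkable history give us no earlier son, transplant or transfusion to supply male DNA. A vanished male twin is uncommon, and unlikely to be contributing much by 24 weeks.

Could maternal DNA amplify nonspecifically? These primers are designed to stay specific against a large excess of female DNA, and a few microlitres of plasma extract will hold roughly a few nanograms at most. At 61 °C and 30 cycles, we shouldn't get convincing alleles from that.

Could we introduce male DNA during handling? A few stray copies might give an isolated weak peak, but a profile would need appreciable contamination. Our blanks would reveal contaminated reagents, and sporadic drop-in would rarely repeat in the duplicate.

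So we expect no called alleles at any of the seventeen loci, just baseline, the size standard and perhaps small dye artefacts. The male kit control should give a full profile, and the blanks should be empty. Yfiler has no autosomal target, so a failed extraction would look the same, but a blank trace is the correct result for her.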